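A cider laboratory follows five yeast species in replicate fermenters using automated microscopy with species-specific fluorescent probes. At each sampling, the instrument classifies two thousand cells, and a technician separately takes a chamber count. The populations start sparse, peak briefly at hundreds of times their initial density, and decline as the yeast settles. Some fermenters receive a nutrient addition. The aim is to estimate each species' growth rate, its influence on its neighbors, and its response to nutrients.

Classifying a fixed number of cells yields proportions, just as sequencing does, however crowded the fermenter may be. For proportions p, reference species D, load N and nutrient input u, Lotka-Volterra dynamics become:

d log(pᵢ/p_D)/dt = (gᵢ − g_D) + N Σⱼ(Aᵢⱼ − A_Dj)pⱼ + (Bᵢ − B_D)u

Fitting proportions alone fixes N at 1, which appears to endanger only the interactions A. However, the growth rates g are the first casualty and may lose all correspondence with an absolute fit. A is moderately robust, and the perturbation effects B are the most robust.

The deciding step is to express chamber counts as multiples of their overall mean and calculate the variance. A value approaching or exceeding 1 means relative growth rates should not be interpreted.

This guideline comes from scant gut data and is untested far above 1, so confirm it for yeast. Smooth proportions as (p + 0.001)/1.005 and multiply by scaled counts. Ridge-regress log-abundance changes per unit time on preceding abundances and u. Subtract D's coefficients, then correlate g, A and B separately with their log-ratio counterparts.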